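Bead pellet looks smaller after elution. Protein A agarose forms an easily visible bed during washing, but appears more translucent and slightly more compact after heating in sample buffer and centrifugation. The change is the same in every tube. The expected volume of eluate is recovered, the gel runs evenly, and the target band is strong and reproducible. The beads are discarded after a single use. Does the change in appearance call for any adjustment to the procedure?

No adjustment is needed. Agarose beads commonly look more translucent and pack differently after heating in sample buffer, because heat can alter the gel structure and glycerol reduces the refractive index contrast between beads and liquid. With the expected eluate volume, even lanes and a strong, reproducible band, the elution is working, and the condition of the discarded beads is of no consequence.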